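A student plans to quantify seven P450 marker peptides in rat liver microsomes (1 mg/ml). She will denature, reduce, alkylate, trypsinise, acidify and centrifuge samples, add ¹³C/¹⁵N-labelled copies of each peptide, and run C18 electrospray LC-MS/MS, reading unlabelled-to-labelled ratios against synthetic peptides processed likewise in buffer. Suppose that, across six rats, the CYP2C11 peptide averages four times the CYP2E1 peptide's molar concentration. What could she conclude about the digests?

Let's start with what the detector sees: ions with a chosen precursor mass, fragment mass and retention time. Each heavy peptide coelutes with its light partner and ionises almost identically. Microsomal lipids may suppress both, but the ratio survives, so we can reasonably calibrate in buffer. Separate curves also account for the two peptides' different responses.

Could something else supply the light signal? If the CYP2C11 peptide were absent, we would see its heavy peak with almost nothing in the light channel. An interferent would need matching retention and transitions, and would have to supply three quarters of the signal to turn equality into a fourfold difference. That is unlikely, and agreement between fragment ratios checks it. Traces of unlabelled peptide in the heavy standard would show in the zero calibrator.

We should also ask what happens before the standards go in. They cannot correct for incomplete release from membrane proteins, and release can differ severalfold between peptides. That matters if we infer the original protein amounts, but our question concerns peptide actually present in the digests.

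So, with both signals within their calibration ranges, she can conclude that these digests contain, on average, about four times as many moles of the CYP2C11 marker as of the CYP2E1 marker. This is consistent with more CYP2C11 protein, although claiming the same fourfold ratio for the proteins would require comparable digestion yields.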